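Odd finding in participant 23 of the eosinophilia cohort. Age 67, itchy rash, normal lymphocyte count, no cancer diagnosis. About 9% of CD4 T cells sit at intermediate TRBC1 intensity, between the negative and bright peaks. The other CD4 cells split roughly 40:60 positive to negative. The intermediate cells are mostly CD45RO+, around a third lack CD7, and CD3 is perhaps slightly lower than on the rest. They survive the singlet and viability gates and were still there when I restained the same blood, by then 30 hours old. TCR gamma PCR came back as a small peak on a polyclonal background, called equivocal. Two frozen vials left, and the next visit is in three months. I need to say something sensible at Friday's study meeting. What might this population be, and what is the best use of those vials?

This could well be a small T cell clone, but you need TRBC2 co-staining, because TRBC1 alone can give spurious dim subsets even without T cell cancer. Reactive cells with reduced CD3 are also possible, and restaining the same blood excludes neither alternative. With eosinophilia and rash, consider lymphocytic-variant hypereosinophilic syndrome (although classically surface CD3-negative), early cutaneous T cell lymphoma, or an incidental clone.

1. Reanalyze the existing files first, checking whether the CD7-negative, CD3-low cells cluster tightly, and calculate their absolute count.
2. Test the panel beforehand. TRBC2 stains can undercount, depending on the reagent and lab, so check that healthy CD4 cells give two distinct clusters with few double negatives.
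3. Thaw one vial alongside a healthy control. Stain for viability, CD3, CD4, CD8, CD5, CD7, CD26, TRBC1 and TRBC2. Restriction to one chain supports a clone, while a mixture favors reactive cells or artifact. TRBC1-dim clones are often TRBC2-positive.
4. In that same session, sort the suspect and remaining CD4 cells for TCR PCR or sequencing. Enrichment of the original peak would strongly support clonality. Without a sorter, sequence bulk DNA.
5. Keep the second vial as backup.

On Friday, I would say: “We found an unusual CD4 population that could be a small clone, reactive cells or a staining artifact. It does not establish lymphoma, and further testing is planned.”

Tell the study clinician now. The rash and eosinophilia justify review before the three-month visit, including skin and node examination, medication history, fresh diagnostic flow and possibly skin biopsy.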